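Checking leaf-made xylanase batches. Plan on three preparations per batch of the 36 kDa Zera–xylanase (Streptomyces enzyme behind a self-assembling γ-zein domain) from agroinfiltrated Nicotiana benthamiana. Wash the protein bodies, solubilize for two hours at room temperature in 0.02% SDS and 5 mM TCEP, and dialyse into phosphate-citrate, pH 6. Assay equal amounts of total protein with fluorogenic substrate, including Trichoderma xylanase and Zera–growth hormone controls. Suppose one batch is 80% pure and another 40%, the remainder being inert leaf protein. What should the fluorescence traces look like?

Let's start with what goes into each well. We load equal total protein, so every microgram supplies 0.8 µg of fusion from one batch and 0.4 µg from the other. With the remainder inert and substrate in excess, the initial rate should follow the amount of fusion.

Could the preparation upset that ratio? We might worry about residual SDS or the fusion reassembling once TCEP is dialysed away. But 0.02% SDS is mild to begin with, dialysis lowers it further, and both batches get the same treatment. To erase a twofold difference, the purer batch would have to lose half its activity per molecule relative to the other, and nothing here suggests that. We just want the purity figures to describe the dialysed material we actually assay.

We could also hide the difference by reading too late, because both reactions draw on the same amount of substrate. That only means we should compare early slopes.

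So we expect two traces that rise roughly linearly at first, with the 80% batch climbing about twice as steeply as the 40% batch after background subtraction. If we run long enough to exhaust the substrate, the purer batch bends over first and both approach a similar plateau. Trichoderma xylanase should give a clear rise, with a slope set by its dose, while Zera–growth hormone stays near the substrate blank. Dividing each batch's slope by its actual fusion content should give about the same specific activity.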